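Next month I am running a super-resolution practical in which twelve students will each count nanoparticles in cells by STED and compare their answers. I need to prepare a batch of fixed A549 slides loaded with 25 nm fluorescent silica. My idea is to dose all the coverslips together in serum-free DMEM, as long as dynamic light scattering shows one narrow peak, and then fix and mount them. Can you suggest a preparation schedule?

Put 10% fetal bovine serum in the exposure medium, and run a pilot before making the batch. In serum-free DMEM this silica leaves micrometre-sized clumps on A549 cells, narrow peak or not. Your students would saturate the detector, lose the single particles when they reduced the excitation, and find that watershed cannot divide the merged signal.

In the first week, expose pilot coverslips with and without serum. Five hours with a fresh dispersion at about 9 × 10¹⁰ particles/mL, roughly 1.2 µg/mL at your size, is a reasonable first setting that you may want to tune. Resist loading heavily, since high concentrations clump even in serum. Fix and mount both sets, then view them at matching low-power confocal settings. Serum proteins may work by coating the particles, but you will choose by whether you see distinct, unsaturated spots, whatever produces them.

In the second week, write the worksheet to ask for "objects per cell after exposure in 10% serum", as one spot can hold several particles. Then make all twelve slides under the serum condition that passed your pilot.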